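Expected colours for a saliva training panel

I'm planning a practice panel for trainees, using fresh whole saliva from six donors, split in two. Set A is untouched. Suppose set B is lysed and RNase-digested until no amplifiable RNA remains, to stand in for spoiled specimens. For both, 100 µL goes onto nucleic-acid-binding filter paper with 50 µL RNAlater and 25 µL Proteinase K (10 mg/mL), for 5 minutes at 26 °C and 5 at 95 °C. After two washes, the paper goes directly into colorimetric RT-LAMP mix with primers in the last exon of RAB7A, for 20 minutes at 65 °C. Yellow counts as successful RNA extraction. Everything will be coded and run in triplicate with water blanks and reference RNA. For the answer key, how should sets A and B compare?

Colorimetric RT-LAMP turns from pink to yellow when DNA synthesis acidifies a weakly buffered mix. The reverse transcriptase makes cDNA from RNA, but the polymerase will copy any matching DNA. Primers lying within the last exon of RAB7A match the genomic gene as well as its transcript, and your protocol has no DNase step.

That matters because saliva is rich in DNA from epithelial cells and leukocytes. As a rough estimate, 100 µL contains a microgram or so of human DNA, or hundreds of thousands of gene copies. RNase leaves it intact, heating releases and denatures it, and the paper carries it through the washes. Even 1% recovery would supply thousands of copies, normally enough for LAMP in about 20 minutes.

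So expect both A and B to turn yellow. B may change a little later, and a donor with few cells could give orange, but it will not be a dependable negative. Water blanks should stay pink and reference RNA should turn yellow, so neither control would expose the problem. Here, yellow shows recovery of human nucleic acid and does not establish RNA extraction.

To get a key of A yellow and B pink, use primers spanning exon junctions, checked against genomic DNA, or add a validated DNase step. Before training, confirm that A stays pink in a mix without reverse transcriptase and that B stays pink in the complete mix.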